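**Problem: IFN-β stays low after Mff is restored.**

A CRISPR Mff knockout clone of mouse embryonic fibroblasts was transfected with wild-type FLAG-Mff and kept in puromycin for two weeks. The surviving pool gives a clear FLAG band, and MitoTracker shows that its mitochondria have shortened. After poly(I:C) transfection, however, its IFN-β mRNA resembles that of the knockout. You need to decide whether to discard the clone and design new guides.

**Likely cause.** Keep the clone for now. Stably expressed Mff can become excessively phosphorylated at the AMPK site serine 146. MAVS clustering relies on unphosphorylated Mff, while the phosphorylated form favors fission. A pool can therefore pass both of your checks and still signal poorly.

**Remedy.** Repeat the rescue transiently and validate it by phosphorylation.

1. Use full-length, N-terminally FLAG-tagged Mff in a vector such as pcDNA3.1. Find the AMPK site in your isoform, since splicing shifts its number.
2. Lipofect knockout cells with about 1.25 µg per well of a six-well plate. Do not select.
3. Give parental and knockout controls the same amount of empty vector. Reserve unstimulated wells, because plasmid DNA can induce interferon.
4. Allow about 24 hours for expression, adjusting this with a pilot blot for total and phosphorylated Mff. Keep cells fed, as energy stress activates AMPK.
5. Transfect 1 µg/mL low-molecular-weight poly(I:C) and harvest RNA at about eight hours. Later, the parental response declines while the knockout response lingers, masking the difference.
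6. Determine the ratio of phosphorylated to total Mff in parental cells, the transient add-back and the failed pool. A raised ratio in the pool supports this diagnosis, as does slower migration once you allow for the tag. Treat cells for two hours with 2 mM AICAR or 20 µM compound C for high and low references, respectively.
7. Confirm that IFN-β exceeds the empty-vector knockout and that mitochondrial MAVS staining has turned from diffuse to punctate.

**If you need a permanent line.** Use S146A, with wild-type, S146D and empty-vector lines for comparison. Expect S146A to restore cytokines without obvious fission or normal AMPK regulation, and S146D to restore fission without cytokines.

**Limits.** Evidence is thin and confined to plasmid-selected fibroblasts, and why phosphorylation rises is unknown. Low-copy viral, inducible and knock-in expression are untested, so apply step 6 to them too.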